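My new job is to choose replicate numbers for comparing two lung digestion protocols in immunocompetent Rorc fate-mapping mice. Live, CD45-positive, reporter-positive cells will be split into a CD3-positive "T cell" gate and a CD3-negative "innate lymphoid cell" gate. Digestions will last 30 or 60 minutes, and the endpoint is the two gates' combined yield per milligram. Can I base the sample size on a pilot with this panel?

One of those gates takes its name from a shared label and a missing marker. Such rules admit other cell types, and a pilot would then estimate the variability of the wrong population. Here, T cells with little surface CD3 may well land among the innate cells. They can account for roughly 40–80% of an ILC gate, so reporting ILCs would require CD5 exclusion.

But my endpoint is the sum. Every T cell wrongly added to one gate is subtracted from the other, leaving the total and its variance unchanged.

I'll use the existing panel, divide each pilot mouse's minced lung between the protocols, and calculate replicates from the spread of the paired differences in total reporter-positive yield.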